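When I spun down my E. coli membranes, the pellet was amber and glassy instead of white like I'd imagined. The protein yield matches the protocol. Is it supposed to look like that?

Yes, that's just how it should look. E. coli membranes normally form a translucent, glassy pellet, anywhere from honey yellow to reddish brown. The colour comes mostly from cytochromes and flavoproteins in the respiratory chain, and its depth varies with strain, medium and aeration. Opaque white or cream material is more typical of inclusion bodies or unbroken cells, which the earlier low speed spin removes.

With your yield matching the protocol, you can carry on. The pellet will be sticky, so add a little cold buffer, let it soften on ice for 10 to 20 minutes, then lift it with a spatula and disperse it in a Dounce homogeniser until no lumps remain. That loses much less than pipetting and avoids foam.

If you aren't using the membranes today, snap freeze them in single use aliquots and store them at minus 80 °C.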